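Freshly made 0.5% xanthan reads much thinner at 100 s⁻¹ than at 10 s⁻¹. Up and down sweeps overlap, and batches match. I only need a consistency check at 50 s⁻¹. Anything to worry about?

No, that is just how xanthan should behave. It is strongly shear thinning, and at 0.5% a roughly five to sixfold drop between 10 and 100 s⁻¹ is normal. Overlapping sweeps and matching batches suggest that both your preparation and measurement are repeatable.

For the check, hold at 50 s⁻¹ and a fixed temperature, such as 25 °C, for 30 to 60 seconds and record the steady value. Keep the water source and hydration time the same, and avoid loading bubbles. The mean and spread of your good batches will give you sensible acceptance limits.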